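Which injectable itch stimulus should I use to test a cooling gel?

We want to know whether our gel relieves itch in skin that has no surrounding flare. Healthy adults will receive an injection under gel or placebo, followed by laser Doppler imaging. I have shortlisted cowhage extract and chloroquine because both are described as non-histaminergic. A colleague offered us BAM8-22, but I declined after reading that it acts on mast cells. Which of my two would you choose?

Best answer: I would choose neither, and I would accept your colleague's offer. "Non-histaminergic" does not tell you whether an agent recruits the mechano-insensitive C-fibres that spread flare. Cowhage owes its reputation to spicules. Injected, it flares over roughly ten times the area and hurts more, probably because it reaches deeper endings. Injected chloroquine also flares, with pain and little itch.

BAM8-22 can release histamine, but at 0.04 mg/mL you should expect no more than a small red patch in most people. β-Alanine at 8.9 mg/mL also works. Make either in sterile synthetic interstitial fluid at pH 7.4, and inject 50 µL intracutaneously into the volar forearm.

Pilot this on untreated skin, since the evidence is modest and cooling itself alters perfusion. Scan beforehand and at 1.5 and 3.5 minutes, multiply the pixels above baseline noise by the pixel area, and take the larger value. Start with about 1 cm² as your flare limit, adjusted against vehicle and histamine sites. Collect separate 0–10 itch and pain ratings, and review anyone whose itch peaks below 1.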